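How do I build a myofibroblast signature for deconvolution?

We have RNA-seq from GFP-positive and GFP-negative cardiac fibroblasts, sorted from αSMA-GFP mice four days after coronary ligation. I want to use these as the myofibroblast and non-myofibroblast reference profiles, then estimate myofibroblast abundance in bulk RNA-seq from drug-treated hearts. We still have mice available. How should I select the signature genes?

Best answer: First find out how many myofibroblasts your negative reference contains. Co-stain fresh day-4 fibroblasts for GFP and intracellular αSMA, setting thresholds with injured nontransgenic, uninjured and fluorescence-minus-one controls. Count the fraction of GFP-negative cells that contain αSMA.

This early, expect most green cells to be genuine but about four in five αSMA-positive cells to be dark, probably because the reporter trails the protein. If half your fibroblasts express αSMA, nearly half your negative reference is myofibroblasts. Real signature genes will look weak, and the abundance estimates will be biased however you select genes.

If contamination exceeds roughly 10%, rebuild the references. Fix cells under RNA-preserving conditions, stain with RNase inhibitors present, and sort on αSMA antibody, keeping green cells out of the negative group. Pilot RNA quality and use fixation-compatible kits. Alternatively, validate day 10, when agreement should exceed 90% both ways, although those profiles will describe later biology.

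Check both fractions for αSMA and Acta2 before choosing genes. The timing rests on limited evidence from one line, so let your own stain decide.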